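A nanovial is an open particle that holds one cell and traps the antibody it secretes. When many are loaded together, even on ice, antibody crosses between them, and vials holding non-secreting cells turn positive.

Surface proteins can change hands too. Natural killer cells grown with activated T cells take on the T cell protein CD3, and get excluded from their own count. In each assay, a molecule's present address is mistaken for its origin.

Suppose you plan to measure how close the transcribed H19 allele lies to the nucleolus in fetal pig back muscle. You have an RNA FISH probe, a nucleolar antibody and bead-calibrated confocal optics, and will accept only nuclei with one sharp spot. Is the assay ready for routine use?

Here the allele is the producer and RNA the transferable molecule. RNA collecting beside a nucleolus would suggest an association that the gene may lack. There is no mixing step to control, so the source must be located directly.

Sharpness is no guarantee. Roughly three quarters of single H19 spots in fetal pig muscle are remote from both loci, probably through migration. Before routine use:

1. Develop the RNA signal with tyramide, denature, and add a differently coloured locus probe.
2. Measure spot-to-allele distances in three dimensions, in nuclei showing both alleles.
3. Use the tag only if spots consistently lie within about 1 µm, and measure from the DNA.
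4. Otherwise, report RNA position and leave the transcribed allele unassigned.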